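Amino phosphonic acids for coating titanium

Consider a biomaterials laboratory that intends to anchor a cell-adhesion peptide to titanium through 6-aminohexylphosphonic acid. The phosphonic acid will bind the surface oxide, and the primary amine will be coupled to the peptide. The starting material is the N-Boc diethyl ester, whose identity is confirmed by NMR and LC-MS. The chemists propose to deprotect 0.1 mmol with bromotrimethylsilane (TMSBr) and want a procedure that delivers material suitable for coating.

Removing every protecting group does not guarantee an unaltered amine. In N-Boc piperidinyl diethyl phosphonates, one-pot treatment with TMSBr brings unwanted N-alkylation, which is avoided by adding 3-mercaptopropyl silica and triethylamine together. Neither the side reaction nor the remedy is established for primary amines, so begin with a small test.

Deprotect two portions of a few milligrams, one with TMSBr alone and one with both additives in the proportions below. Quench them and search the LC-MS data for a species 28 mass units heavier than the target. If the plain reaction has none, the additives are unnecessary. If it appears only in the plain reaction, adopt them.

A +28 peak in both samples requires proton NMR, because it could be either the N-ethyl amine or the monoethyl ester. Use the additive-treated sample and desalt it first, so that triethylammonium signals are not mistaken for an alkylated product. If the ethyl group is on oxygen, lengthen the reaction or increase the TMSBr. If it is on nitrogen, try a larger charge of silica.

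To run the reaction with additives, dry the substrate with 3.5 equivalents of the thiol silica under high vacuum for at least half an hour. For 0.1 mmol, this means roughly 290 mg of a 1.2 mmol/g grade. Suspend the solids in enough dry acetonitrile to stir, add 6.0 equivalents of triethylamine and mix for 5 minutes at room temperature. Cool to 0 °C and introduce 5.0 equivalents of TMSBr in acetonitrile dropwise. Allow 12–48 hours at room temperature for loss of both esters and the Boc group.

One possible isolation consists of filtration, evaporation, hydrolysis in aqueous methanol and reversed-phase desalting. Freeze-drying from 0.1 M aqueous HCl gives the hydrochloride for better water solubility. Yields with this procedure are erratic, sometimes only around 20 percent, so reserve some precursor. If the batch must be made without the test, include both additives as a precaution.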